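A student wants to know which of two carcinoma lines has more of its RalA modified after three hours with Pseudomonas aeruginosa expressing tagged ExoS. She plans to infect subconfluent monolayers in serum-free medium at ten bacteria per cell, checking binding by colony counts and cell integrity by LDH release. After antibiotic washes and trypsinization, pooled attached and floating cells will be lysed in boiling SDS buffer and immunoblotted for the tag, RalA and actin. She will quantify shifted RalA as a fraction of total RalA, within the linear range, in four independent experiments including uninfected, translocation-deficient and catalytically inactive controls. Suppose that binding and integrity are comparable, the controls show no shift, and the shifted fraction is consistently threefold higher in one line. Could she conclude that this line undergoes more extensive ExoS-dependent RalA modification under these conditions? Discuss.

The number we end with is shifted RalA divided by all RalA, so we need to know whether anything between infection and blot could change that ratio differently in the two lines.

Inside the cell, injected ExoS uses NAD and a host 14-3-3 protein to ADP-ribosylate RalA, slowing its migration. It also makes cells round up and detach, so the most heavily modified RalA could leave with the medium. Pooling floating and attached cells closes that route. Ruptured cells could still drop out of the sample, but comparable LDH release argues against enough unequal loss to explain a threefold difference.

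At harvest, the danger is that ExoS outside the cells meets RalA and its cofactor in the lysate, creating modification that never occurred during infection. Here, washing and trypsin reduce the external enzyme, and boiling SDS rapidly denatures what remains. The translocation-deficient control, which shows no shift, supports this. Trypsin cannot reach RalA on the inner face of an intact membrane. Already injected enzyme may keep working during harvest, but that interval is short beside three hours and is shared by both lines. SDS also dissolves membrane-bound and soluble RalA alike, so we are unlikely to leave one form in a pellet.

On the blot, the absence of a shift in uninfected cells and with inactive ExoS ties the upper band to the toxin's catalytic activity. Taking a fraction within each lane, in the linear range, handles differences in loading and RalA abundance. The antibody might prefer one form, but that preference would apply to both lines and should preserve their order. Finally, one line might admit more toxin, supply more cofactor or reverse the modification more slowly. Those would be explanations for her finding, and she is not claiming any particular mechanism.

I am confident that she could conclude this line undergoes more extensive ExoS-dependent RalA modification under these conditions. The risk of an artefact looks low, and she should go ahead as planned.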